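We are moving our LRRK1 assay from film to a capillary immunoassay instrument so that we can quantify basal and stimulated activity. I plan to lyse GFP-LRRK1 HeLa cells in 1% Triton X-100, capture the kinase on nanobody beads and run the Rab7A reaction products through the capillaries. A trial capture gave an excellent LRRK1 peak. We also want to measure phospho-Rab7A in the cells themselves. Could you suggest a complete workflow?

The amount of LRRK1 on a bead does not tell you how much activity survived extraction. Triton gives normal recovery but weak activity, and a better detector cannot correct that. Use 0.3% CHAPS, which keeps the enzyme closer to recombinant activity. Digitonin at 1% is a more expensive alternative.

1. Make 50 mM HEPES pH 7.4 containing 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Add fresh 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. Starve cells of serum overnight, then give 160 nM PMA or vehicle for 30 minutes.
3. Lyse on ice, starting with 0.5 mL per 10 cm dish for 10–20 minutes. Spin at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Mix 1 mg of lysate with 10 µL of beads for two hours in the cold.
5. Wash twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer, all without Triton.
6. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for 30 minutes.
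7. Use peak areas to calculate (phospho-Ser72 Rab7A / total Rab7A) / LRRK1. Kinase-inactive LRRK1 sets the background, and PMA should give roughly sevenfold activation.

The detergent effect has had little replication, so begin with matched HeLa dishes in Triton and CHAPS, plus a recombinant LRRK1 reaction. If capture is good but activity falls far below that benchmark, suspect the detergent before reporting low basal activity.

For cellular phospho-Rab7A, lyse separate dishes in Triton. The milder detergents release only about half as much Rab7A, phosphorylated or total, so raw peaks from different buffers are not comparable.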